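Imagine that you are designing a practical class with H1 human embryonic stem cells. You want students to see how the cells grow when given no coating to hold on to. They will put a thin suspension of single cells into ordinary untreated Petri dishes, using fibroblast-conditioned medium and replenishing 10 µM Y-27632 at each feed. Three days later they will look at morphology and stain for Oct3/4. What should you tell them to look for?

Tell them to focus on the floor of the dish. You might expect floating balls, but with this medium and continuous inhibitor, sparse H1 cells attach to untreated polystyrene. They divide, keep Oct3/4 and mostly stay separate. We think weaker junctions help keep them apart, though that is unproven. Surface matters, because on Matrigel the same dose leaves colonies intact. So have your students seed about 10,000 cells per square centimeter, keep the inhibitor in, stain the attached cells, and passage any continuing cultures every three to four days.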